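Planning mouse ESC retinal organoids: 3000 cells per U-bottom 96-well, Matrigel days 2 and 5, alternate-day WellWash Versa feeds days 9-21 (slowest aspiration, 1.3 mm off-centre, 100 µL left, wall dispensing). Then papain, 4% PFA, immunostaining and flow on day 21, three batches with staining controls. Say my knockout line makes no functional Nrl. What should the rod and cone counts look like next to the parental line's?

Expect essentially no rods in the knockout and a large rise in cone-like cells, mainly of the S type, with total photoreceptor numbers roughly similar. The parental line should have mostly young rods and a small cone population.

Nrl commits photoreceptor precursors to the rod fate, partly through Nr2e3. Without it, they follow an S-cone-like programme, so rhodopsin and Nr2e3 should fall to background while S-opsin-positive cells increase. Day 21 corresponds roughly to early postnatal retina, when opsins are still coming on, so the gain in stained cones may not match the loss of rods one for one. Crx is a useful denominator, and M-opsin will be scarce in both lines.

Could the washer knock the organoids about enough to alter this? Slow, off-centre aspiration with 100 µL left and wall dispensing is gentle, and both lines get the same seven or so feeds. Any damage might trim the yield, but it could not erase rods and multiply cones in just one line. Keep the feeds as planned.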